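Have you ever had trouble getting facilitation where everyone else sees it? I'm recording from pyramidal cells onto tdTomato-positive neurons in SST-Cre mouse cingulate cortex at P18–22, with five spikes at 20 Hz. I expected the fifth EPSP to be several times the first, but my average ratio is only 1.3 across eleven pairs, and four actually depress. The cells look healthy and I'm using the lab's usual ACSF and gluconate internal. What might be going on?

My best bet is that some of your red cells aren't the classic facilitating SST type. SST-Cre labels a mixed population, including some fast-spiking, PV-like cells, probably because transient developmental Cre expression switches the reporter on permanently. Their excitatory inputs typically depress. Four of eleven is more than I'd expect from that alone, but choosing somata by eye can enrich for them.

Start by plotting each pair's ratio against postsynaptic spike width and input resistance. Narrow spikes, low resistance and little adaptation in the four depressing cells would largely settle it. Martinotti cells usually adapt, have higher resistance and often show sag or rebound firing. Add 0.2 to 0.3% biocytin next time, look for an axon ascending to layer 1, and stain for PV. Classify cells independently of their synaptic dynamics to avoid circularity.

If convincing Martinotti cells also facilitate weakly, suspect high initial release probability. Large first EPSPs with few failures would point that way. Check the ACSF recipe, and if calcium is 2 mM or more, wash in 1.2 to 1.3 mM with 1 mM magnesium during a pair. The first response should shrink and the ratio rise. Record at 32 to 34 °C, and match the layer and conditions of the studies you're comparing against, many of which used somatosensory cortex.

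Next, consider presynaptic washout and repetition rate. Dialysis can raise release probability and erode facilitation at some pyramidal connections, though yours may be unaffected. Compare your earliest and latest sweeps for a growing first EPSP and falling ratio, collect trains soon after presynaptic break-in, and leave 10 to 15 seconds between them. Also calculate the ratio from averaged responses, including failures, and measure each EPSP from the decay of the previous one.

Finally, check how you find connections. Strongly facilitating inputs can be almost silent on the first spike, so searching with single spikes discards the very pairs you want. Screen with eight to ten spikes at 40 to 50 Hz and average about 20 sweeps. If you've been using single spikes, make that your first change.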